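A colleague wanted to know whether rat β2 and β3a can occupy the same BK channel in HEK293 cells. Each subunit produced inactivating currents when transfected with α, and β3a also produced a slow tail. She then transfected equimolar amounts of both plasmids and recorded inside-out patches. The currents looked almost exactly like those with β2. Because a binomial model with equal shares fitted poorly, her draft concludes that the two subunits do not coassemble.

Setting each subunit's share from the DNA ratio is customary, but it assumes equal incorporation under competition. Good expression alone does not establish that. In oocytes, equimolar human β2 masks mouse β3a, although β3a inactivates two to three times faster. Whether rat subunits in HEK293 cells behave similarly needs its own titration.

She should hold α and β2 constant and try 4-, 8-, 12- and 24-fold β3a excesses, using the same plasmid stocks and cell batch. The effective β2 fraction is p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the plasmid amounts and s is one shared β2 advantage.

Next, she should digest patches to completion with timed trypsin pulses, normalizing steady current to its final value, f. Single-β controls fitted with f = [1 − exp(−t/τ)]^n must give distinct time constants and n near four. With a = exp(−t/τ2) and b = exp(−t/τ3), random mixing predicts f = [1 − pa − (1 − p)b]^4, whereas segregation predicts f = p(1 − a)^4 + (1 − p)(1 − b)^4. Her conclusion should wait until she has fitted each model across all ratios, with only s free, and compared residuals.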